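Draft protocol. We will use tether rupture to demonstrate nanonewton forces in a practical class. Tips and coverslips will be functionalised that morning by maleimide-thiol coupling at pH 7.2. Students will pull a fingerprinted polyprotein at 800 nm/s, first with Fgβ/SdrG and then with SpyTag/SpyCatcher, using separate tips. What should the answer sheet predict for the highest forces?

Comments. The two exercises differ in the past use of their attachments as well as in their handles. Where stress can strengthen a link, one that survives many pulls may outperform an identical one tested to destruction at once.

Here the reversible exercise reuses its anchors, especially on the tip. An answer sheet promising higher covalent forces could therefore mark good data as wrong.

Predict roughly 2 nN for Fgβ/SdrG and a lower covalent maximum. Repeated stretching probably hydrolyses the succinimide rings into a stronger, open form, which a tether pulled only once has little chance to reach. Before the class:

1. Pilot both handles, since the drop has no general size.
2. Keep only single tethers showing the fingerprint.
3. Compare medians and upper percentiles at matched loading rates, and write those into the answer sheet.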